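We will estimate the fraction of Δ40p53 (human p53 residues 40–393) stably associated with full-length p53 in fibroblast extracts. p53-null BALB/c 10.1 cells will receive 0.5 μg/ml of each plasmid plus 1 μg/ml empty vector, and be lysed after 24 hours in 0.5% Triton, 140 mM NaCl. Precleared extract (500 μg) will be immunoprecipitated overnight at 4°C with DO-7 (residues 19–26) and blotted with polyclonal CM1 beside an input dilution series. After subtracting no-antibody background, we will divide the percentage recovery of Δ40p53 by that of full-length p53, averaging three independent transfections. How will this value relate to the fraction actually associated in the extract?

The ratio should be a reasonable estimate of the fraction of Δ40p53 stably associated with full-length p53 in the extract, within the precision of quantitative blotting.

The reading depends on Δ40p53 reaching the beads only through its partner. Direct capture by DO-7 would inflate the value, but that would require the short isoform to carry the epitope. DO-7 recognises residues 19–26 and Δ40p53 begins at residue 40, so the epitope is entirely absent. The isoform does retain the tetramerisation domain, at roughly residues 325–355, allowing it to come down in mixed oligomers. Nonspecific sticking to the beads is covered by the no-antibody subtraction.

Dividing by full-length recovery corrects for incomplete precipitation, since associated Δ40p53 should be recovered at about the same efficiency as the full-length protein carrying it. CM1 may detect the two isoforms with different sensitivities, but each is measured against its own band in the input dilution series, so that difference cancels. Complexes too transient to survive the incubation and washes fall outside the stable association we aim to measure.

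For example, recovering 20% of Δ40p53 and 50% of full-length p53 would mean that about 40% of the Δ40p53 was stably associated. We will calculate this ratio for each transfection, using bands within the linear range, and report the mean and spread of the three values.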